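Seeing most main ions in a metabolite mass spectrum, a hasty reader would declare detection successful. Yet on some instruments the software's default intensity filter removes the weaker companion ions needed to work out each compound's mass, so assignment fails.

Drug binding sites are often accepted only when excess drug blocks labelling by a light-activated analogue. Real sites for weak, greasy drugs can fail, possibly because both molecules fit together. Both screens exclude true cases that don't look typical.

Exercise.

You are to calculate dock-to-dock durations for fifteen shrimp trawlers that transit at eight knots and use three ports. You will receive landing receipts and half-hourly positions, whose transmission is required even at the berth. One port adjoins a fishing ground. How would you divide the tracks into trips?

Solution. The tempting rule demands a position inside a port polygon. That would be our filter, with unreported calls as the faint ions or unblocked sites. Requirement or not, approximately one trip in eight can lack such a position at an end, producing merged or mistimed trips that flagging cannot repair.

As there is no missing record to recover by loosening a setting, use the surrounding track. Start with ten-nautical-mile zones, shrinking the one beside the fishing ground, and test gaps against port-specific thresholds. A boat vanishing eight miles out inbound, then reappearing four miles out outbound six hours later, has 4.5 spare hours. Split there and seek a matching receipt. End the first trip an hour after disappearance, and start the next thirty minutes before reappearance.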